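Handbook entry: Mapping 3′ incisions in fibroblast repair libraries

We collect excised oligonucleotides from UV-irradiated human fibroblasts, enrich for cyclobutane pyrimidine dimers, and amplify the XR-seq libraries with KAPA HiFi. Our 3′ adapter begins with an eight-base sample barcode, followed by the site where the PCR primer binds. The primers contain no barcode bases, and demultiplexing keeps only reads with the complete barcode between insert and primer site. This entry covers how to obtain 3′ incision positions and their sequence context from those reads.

Take each trimmed read's 3′ end as the incision, and count as usual. Read ends mislead when a fragment misses ligation and the primer anneals to insert bases resembling the adapter's start. KAPA HiFi can amplify such fragments, and trimming then removes real bases, shifting the apparent cut toward the lesion. Here, every retained read carries a barcode that the primer cannot supply, so its adapter was ligated.

1. Trim the barcode and the remaining adapter, because the insert ends where the barcode begins.
2. Align with mismatches allowed, because deaminated cytosines in dimers are read as thymines.
3. Multiply each length's read count by its peak positional dipyrimidine frequency, and set boundaries where this score drops sharply. This selects repair products, usually about 22–30 nucleotides long.
4. Record ends and flanks by strand, because a minus-strand read ends at its lowest coordinate.
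5. Compare with background sites to account for genome composition. Keep reads whose downstream flank resembles the adapter, since discarding them would only remove real cuts.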